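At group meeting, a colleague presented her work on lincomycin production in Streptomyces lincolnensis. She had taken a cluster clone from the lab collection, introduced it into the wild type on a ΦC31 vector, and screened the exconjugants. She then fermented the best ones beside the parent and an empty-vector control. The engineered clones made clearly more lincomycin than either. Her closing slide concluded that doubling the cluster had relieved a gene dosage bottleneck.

The data show an improvement that the vector alone does not explain, but they leave its cause open. The added cluster sits in different chromosomal surroundings, where one copy might deliver the whole gain.

The decisive addition is a strain carrying only that copy. She should delete the native cluster, including the regulatory and resistance genes present on the construct, confirm that production stops, and then integrate the construct. She should also sequence the borrowed clone against her parent and verify insertion number and sites, since picking top producers can favor extra insertions.

Several independent clones of each type, chosen without regard to titer, should then be fermented together. If the relocated strain resembles the empty-vector control and two copies beat both, her conclusion is supported. If it resembles the two-copy strain, relocation suffices, though precursor supply could limit both. A value between them suggests two contributions.

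Relocation does not help in every lab's strains, and the evidence for it is sparse. She should test it here and meanwhile list both explanations on the slide.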